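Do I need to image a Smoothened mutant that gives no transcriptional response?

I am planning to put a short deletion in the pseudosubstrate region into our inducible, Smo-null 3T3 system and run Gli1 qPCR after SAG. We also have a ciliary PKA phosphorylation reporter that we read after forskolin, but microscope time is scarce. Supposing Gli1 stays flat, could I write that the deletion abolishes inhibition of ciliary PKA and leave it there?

Best answer: You need the imaging to say anything about ciliary PKA. W622A/R632A/R633A, a mutant in that same region, gives no Gli1 induction and still pushes the reporter down. Your deletion might do likewise. Labs don't all get the same results here, so test it in your own lines.

Run null, wild-type and deletion cells with and without SAG, collecting RNA and coverslips in parallel. Check that the two receptors reach similar levels in cilia. A635S is a useful extra control because its suppression is impaired, though not necessarily absent.

First find an intermediate forskolin response without SAG, and verify that H89 blocks it. For the experiment, 100 nM SAG for 24 hours followed by 100 nM forskolin for 15 minutes works. Mask cilia on the reporter's GFP, subtract local background in both channels, and divide the phospho signal by GFP. Treated wild type must separate from null.

If the deletion lowers the ratio, report retained reporter suppression without Gli1 induction, making no claim of normal PKA binding. Book the microscope.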